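A day in a high dose of MG132, which blocks protein destruction by the proteasome, can leave cells with less of an introduced protein. Its messenger RNA falls, for unknown reasons, so the protein's abundance no longer reports destruction alone.

Similarly, inhibiting the cholesterol-processing enzyme ACAT lets its substrate collect. Once the drug is removed, intact cells make product unusually fast, and enzyme recovery is overestimated. Each intervention disturbs something that the assay assumes to be constant.

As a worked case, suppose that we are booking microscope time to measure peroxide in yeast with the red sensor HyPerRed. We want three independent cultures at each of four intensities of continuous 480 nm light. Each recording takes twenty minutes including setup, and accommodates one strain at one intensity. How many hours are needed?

This intervention also acts on the source of the signal, so an assumed constant may drift with dose. Here that constant is the stock of fluorescent sensor, the counterpart of the RNA or cholesterol. Blue light bleaches it, and after about two level minutes the signal drops, faster at higher intensity, despite rising peroxide. The obvious four-hour booking would yield twelve recordings in which the two effects cannot be separated.

Book eight hours, pairing each recording with an identical one of the peroxide-insensitive C199S variant. A curve fitted to the active sensor is no substitute, because it would absorb real signal. Peroxide shows only as a shallower decline than the control's, so normalize both probes to their pre-illumination values and divide by the control mean at each intensity and time.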